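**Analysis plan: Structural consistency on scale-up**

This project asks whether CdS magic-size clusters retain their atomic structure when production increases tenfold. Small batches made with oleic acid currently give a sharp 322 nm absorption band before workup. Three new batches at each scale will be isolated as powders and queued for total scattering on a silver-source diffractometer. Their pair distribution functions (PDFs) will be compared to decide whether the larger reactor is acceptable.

**Ligand.** Both scales will use a cadmium precursor prepared with phenylacetic acid. With oleate, workup alone can produce conventional quantum dots, and their extra order could be mistaken for a reactor effect. Reports on phenylacetate are qualitative and mixed, so we will confirm its protection in our own hands. Equal peak positions will not be taken as proof that it gives the oleate core.

**Synthesis.** Development will start from the oleate settings of four cadmium per sulfur, 30 mmol/kg elemental sulfur in octadecene, and 180 °C for 20 minutes under nitrogen. We will adapt these to the precursor's solubility and reactivity and halt heating ahead of dot nucleation. Incubation, initially at 60 °C, will continue until absorbance is constant.

**Isolation.** Pilot aliquots will be precipitated with either isopropanol, at three volumes per volume of toluene, or an aprotic antisolvent, because alcohols can promote the 311 nm isomer. Absorption will be read initially, after every wash and once dry. A passing sample keeps its band at 322 nm, about 10 nm wide, and gains no longer-wavelength signal. All batches will receive the shortest passing procedure that clears free ligand.

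**Thermal history.** Dry material can change to the 311 nm isomer at 15 °C and change back at 50 °C. Unequal waits in a cool room could therefore mimic batch differences. We will time conversion in pilot powder, then fix temperatures and maximum delays for rapid vacuum drying, storage and measurement. Syntheses will be staggered so that each powder is measured promptly, with a final spectrum afterward.

**Interpretation.** Peaks near 2.46 and 4.15 Å are common to both isomers, so scales will be compared over 5–17 Å against variation within each scale. The 8 Å feature should be split, and a single peak will flag the 311 nm form. Sharp correlations outlasting 10–20 Å will flag possible dots. Either finding will be traced through the saved spectra before being attributed to scale.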